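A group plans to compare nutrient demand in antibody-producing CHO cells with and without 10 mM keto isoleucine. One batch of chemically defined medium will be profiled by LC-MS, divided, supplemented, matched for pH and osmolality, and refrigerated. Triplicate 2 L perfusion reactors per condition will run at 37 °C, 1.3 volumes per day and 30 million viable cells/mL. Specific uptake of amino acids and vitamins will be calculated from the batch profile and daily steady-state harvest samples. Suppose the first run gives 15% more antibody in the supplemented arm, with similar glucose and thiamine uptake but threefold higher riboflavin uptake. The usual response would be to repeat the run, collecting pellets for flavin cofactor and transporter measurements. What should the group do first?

There is a tempting biological story here, since keto isoleucine is oxidised through flavin-dependent enzymes. But flavins are recycled cofactors, your cell densities are equal, and 15% more antibody hardly suggests triple the demand. The dehydrogenase that handles the keto acid also needs thiamine, whose uptake is unchanged, as is that of glucose. That doesn't exclude a cellular effect, but it makes me look at how uptake was calculated.

An error in perfusion rate or cell count would move the other nutrients too, and you have matched pH and osmolality. The supplement could suppress riboflavin's LC-MS signal, though that would need coelution, so it seems less likely and is easily controlled.

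What stands out is that your inlet concentration comes from a profile taken before supplementation and storage. Anything lost after that is credited to the cells. Riboflavin is also a photosensitiser, and when excited it can oxidise alpha-keto acids and be degraded in the process. You have added 10 mM of such a partner to a vitamin typically present at around micromolar levels. Refrigeration doesn't prevent photochemistry, and light may reach the bottles, feed lines and vessels, where the medium spends about 18 hours on average. I don't know your light exposure, so this is a risk, but it would give a selective, reproducible excess in just the supplemented arm. Triplicates would share it, and a repeat run could simply reproduce it.

I'd postpone the repeat and first measure riboflavin loss without cells. Assay both retained feeds against the original profile, then hold each at 37 °C for about 18 hours, under reactor lighting and wrapped in foil, measuring riboflavin and its breakdown product lumichrome. Use a labelled riboflavin internal standard to cover ion suppression. Recalculate uptake from the real feed concentrations and cell-free losses, and collect pellets only if the excess survives. I'm confident this is the right first step, and moderately confident that medium chemistry explains much of the difference.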